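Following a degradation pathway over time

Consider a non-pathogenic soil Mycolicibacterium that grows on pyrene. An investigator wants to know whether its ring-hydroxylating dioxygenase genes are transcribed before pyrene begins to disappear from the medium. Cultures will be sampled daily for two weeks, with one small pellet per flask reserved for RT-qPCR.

A failed extraction leaves a permanent gap in such a series. Tough cells invite mechanical force, yet in Rhodococcus and Gordonia, which also carry mycolic acids, millimetre-sized steel beads rarely deliver visible rRNA bands. Fine glass beads are reported to work, and lysozyme followed by an RNA Solo silica column succeeds nearly every time. For Mycolicibacterium, this makes the enzymatic route a candidate to be tested.

Take 10 mg of wet cells from each of three independent pyrene cultures. Incubate each in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C, purify with RNA Solo, and examine the product on a gel. The test is passed if there is enough RNA and the 23S:16S ratios exceed 1.

If it fails and the cells form oily clumps, repeat it with pellets washed in 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl, adding 10% SDS at lysis, 10 µL at a time, until clear.

Begin the two-week series only with a version that has passed.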